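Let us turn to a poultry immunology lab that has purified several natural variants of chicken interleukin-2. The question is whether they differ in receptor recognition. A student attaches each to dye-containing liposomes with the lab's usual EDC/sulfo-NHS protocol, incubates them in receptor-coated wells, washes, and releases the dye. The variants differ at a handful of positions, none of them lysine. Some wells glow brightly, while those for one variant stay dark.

Would you call that variant inactive? You shouldn't yet. This chemistry joins whichever amines happen to react, and having the same lysines does not mean using them in the same way. Nearby substitutions probably change their reactivity, or how the protein meets the negatively charged membrane. A functional protein may end up scarce or face down.

The remedy is to hold every variant by the same point. First, put an identical Avi-tag on each, including your reference, at a terminus away from the receptor-binding face. This is the decision that makes the comparison fair.

Second, incubate 100 µM protein with BirA, 150 µM biotin, 10 mM ATP and 10 mM magnesium acetate for two hours at 30 °C. Remove the leftover biotin thoroughly, because it competes for your anchoring sites.

Third, check that labeling is nearly complete. Boil an SDS-PAGE sample, cool it, add a threefold excess of neutravidin, and look for the band to shift.

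Fourth, couple neutravidin or streptavidin to a single batch of liposomes. Purify it, divide it, and preincubate each portion with one variant.

Fifth, titrate, beginning around 1–4 nM protein at 1 µM total lipid. Too much protein can reduce the signal, so compare at one molar loading that does not exceed the peak.

Sixth, run every variant on wells with nothing but blocker, since substitutions can change stickiness too.

What if you cannot retag? Try two to five equivalents of NHS-biotin, avoiding a large excess, which can destroy binding. That labeling is still random and signals may be weak, so confirm differences with uncoupled protein by SPR or BLI.

Remember that even well-oriented liposomes measure avidity. The warning also rests on one protein family, with an unproven mechanism. Until our student retests, the dark wells show only that one conjugate failed to bind detectably.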